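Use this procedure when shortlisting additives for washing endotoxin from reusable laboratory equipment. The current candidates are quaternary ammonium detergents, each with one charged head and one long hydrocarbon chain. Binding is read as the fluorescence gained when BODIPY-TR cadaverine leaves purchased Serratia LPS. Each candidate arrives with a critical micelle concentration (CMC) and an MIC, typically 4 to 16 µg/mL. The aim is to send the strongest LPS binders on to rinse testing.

One charge on a long chain is the feature to notice, because such molecules can both displace the probe and form mixed micelles with LPS. Fluorescence may rise at low doses and then drop, probably as the liberated dye gathers in those micelles and quenches itself. Testing at cleaning strength could therefore eliminate a good binder.

1. Find the peak first. Titrate one or two detergents against LPS plus probe up to three or four times the MIC. A drop can start at about double the MIC, but this guide comes from very few compounds with E. coli LPS, and its explanation is unconfirmed.
2. Fix the conditions. Carry the same LPS, probe, buffer and incubation time into the screen, since the turning point probably depends on the detergent-to-LPS ratio as well as lipophilicity.
3. Dose low. Begin with four doublings that end at the MIC, such as 2, 4, 8 and 16 µg/mL for an MIC of 16 µg/mL. Do not use the CMC as a safe ceiling, because signal loss can begin at around half that value.
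4. Put readings on a common scale. Use 100 × (F − F0)/(Fref − F0), with F for the test well, F0 for LPS and probe alone, and Fref for that mixture with 60 µg/mL colistin.
5. Inspect every curve for a fall greater than replicate error. The usual controls cannot replace this check. Mixed micelles need not cloud a well, they cannot form in LPS-free blanks, and colistin does not show the decline.
6. Mark falling points as suspected quenching. Keep them in the report but out of binding fits, and never enter the peak as a saturation value, since binding may be incomplete there.
7. Adjust the range and rank. Move down after an early peak, or add twofold steps if the response is small and still increasing. Shortlist from the rising portions at matched molarity, because equal masses contain different numbers of molecules.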